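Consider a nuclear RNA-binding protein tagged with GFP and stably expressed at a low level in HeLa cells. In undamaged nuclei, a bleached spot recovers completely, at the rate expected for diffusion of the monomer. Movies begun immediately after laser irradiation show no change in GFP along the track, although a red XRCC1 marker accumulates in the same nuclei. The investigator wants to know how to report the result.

A flat trace can mislead when most of a protein is occupied by its normal job. A weakly expressed splicing factor, for instance, may have too few spare molecules to form a stripe until higher expression supplies them or an inhibitor releases them. Here, however, bleaching shows complete recovery at the rate of free diffusion. The protein is already available, so the ordinary reading applies and there is no reason to add treatments to free it.

Subtract background and calculate R(t) = [track(t)/track(before)] / [nucleus(t)/nucleus(before)] for each cell. Apply the same calculation to undamaged regions to establish the noise, and include cells expressing GFP alone. A rise above one beyond that noise indicates recruitment, and a corresponding fall indicates exclusion. The XRCC1 signal confirms that the laser produced damage, while immediate imaging makes a missed early peak unlikely.

If R stays within the noise, report that the fusion shows no detectable recruitment at this laser dose over the period observed. As with any fusion, the conclusion applies directly only to the tagged protein.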